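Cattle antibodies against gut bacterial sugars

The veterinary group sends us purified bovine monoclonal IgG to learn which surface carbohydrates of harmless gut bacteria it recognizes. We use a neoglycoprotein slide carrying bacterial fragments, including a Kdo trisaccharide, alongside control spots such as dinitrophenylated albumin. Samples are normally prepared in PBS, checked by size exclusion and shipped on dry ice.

The Kdo trisaccharide is both a plausible target here and a spot that freeze-damaged IgG binds falsely, even when size exclusion looks normal.

1. Have senders add one volume of 1 M trehalose to four of antibody before freezing, because protection must precede damage.
2. Thaw aliquots only once, as cycling strengthens artifacts.
3. Check dinitrophenylated albumin and a protein-specific IgG shipped alongside. Signal on that spot, or glycan binding by that control, suggests damage.
4. Confirm Kdo hits with never-frozen antibody, since evidence for bovine IgG is lacking.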